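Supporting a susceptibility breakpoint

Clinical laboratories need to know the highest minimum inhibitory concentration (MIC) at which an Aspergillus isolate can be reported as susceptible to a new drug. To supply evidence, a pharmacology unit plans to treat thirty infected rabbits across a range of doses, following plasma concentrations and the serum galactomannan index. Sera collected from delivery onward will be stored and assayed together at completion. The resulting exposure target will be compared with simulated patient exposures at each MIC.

A breakpoint inherits any error in the animal target. If the target ratio of drug exposure to MIC is overestimated twofold, the highest treatable MIC falls by one doubling dilution, and treatable isolates may be called resistant.

The storage plan invites an error in this direction. Rabbits can have persistently high galactomannan before infection, and such animals appear unresponsive even at effective exposures. Subtraction cannot reliably rescue readings near saturation, while late exclusion may leave a dose barely represented. Baselines must therefore be read while substitution is still possible.

First, assay serum during acclimatization, before placing catheters. Use a prespecified eligibility limit, taking 0.5 as the starting point and checking it in your uninfected rabbits. Resample positives and replace those confirmed. Expect to screen 30/(1 − p) animals, where p is the fraction rejected, and allow a few more for chance. How often colonies are affected is poorly known, so learn p from your first batch.

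Second, retest within a day before inoculation, and hold randomization until the results arrive. Any positives should prompt testing of antibiotics, fluids, feed, and bedding, although no cause is established.

Third, draw serum before treatment, at intervals of one to two days, and at euthanasia. Only these samples should wait for the blinded batch. Retain rabbits that become positive after inoculation. For any dosed despite a positive baseline, remove the galactomannan results without knowledge of treatment, retain the pharmacokinetics, and tabulate removals by group.

Fourth, derive individual exposures, final indices, and areas under the index curve from a linked pharmacokinetic-pharmacodynamic model. Describe both responses by E = E0 − Emax × X^H/(X50^H + X^H), with untreated response E0, maximal reduction Emax, exposure X, half-maximal exposure X50, and slope H. Dose fractionation identifies the exposure measure, and a licensed drug's effect at human exposures anchors the target. Check that controls rise from low values, and review baseline and lung findings for every flat, high curve.

Last, calculate the proportion of simulated patients reaching the target at each MIC. Repeat the fit and simulation with excluded rabbits restored to show whether they would move the breakpoint.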